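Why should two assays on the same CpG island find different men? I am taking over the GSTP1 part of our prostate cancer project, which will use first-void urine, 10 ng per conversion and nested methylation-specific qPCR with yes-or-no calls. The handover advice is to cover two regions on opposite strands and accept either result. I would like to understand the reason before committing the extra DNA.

The disagreement itself is real. In low-input urine DNA, such assays often detect substantially different patients, so even my best single assay is an unsafe stand-in for the island.

The cause is unsettled. It could be sampling error, with parts of the island unequally represented in urine DNA. It could be patchy methylation. A second region would help in either case. Sporadic signal from incomplete bisulfite conversion is another possibility, and then combining would add little diagnostic value.

I do not need to choose among these to proceed. Combining raises an island's sensitivity by a few to about 25 percentage points over the better assay, usually at a smaller cost in specificity. Should it disappoint, I can compare the fractions of cases and controls that the second assay adds, and keep it where the cases justify the false positives. That rule works under all three explanations.

I will design the opposite-strand pair with outer primers under 200 bp apart, accept either amplification, keep the stronger signal, count GSTP1 once and budget for extra false positives.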